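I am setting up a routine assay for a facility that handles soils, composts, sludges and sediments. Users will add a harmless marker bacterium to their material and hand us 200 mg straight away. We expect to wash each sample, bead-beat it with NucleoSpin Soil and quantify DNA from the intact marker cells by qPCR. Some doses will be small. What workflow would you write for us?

Write two workflows, both collecting the cells before lysis. Beating the entire sample gives a lower average yield from just-added bacteria, which could cost you the small doses.

For soil, compost and sludge, wash for 5 minutes in 1800 µL of PBS with 5 mM EDTA. Then use 200 µL of 0.125% trypsin for 5 minutes, adding 50 µL of 0.125% trypsin inhibitor for a further 5.

For sediment, use 800 µL of 0.12 M Na2HPO4 (pH 8) with 50 mg of acid-washed polyvinylpolypyrrolidone. Mix twice for 5 minutes, icing for 3 between. Repeat twice with 400 µL of buffer.

In both, clear each wash at 500×g for 10 minutes and pellet the combined supernatants at 10,000×g for 30 minutes, at 4 °C. Return the solids for lysis only in the first workflow, which can fail almost completely on sediment.

The improvement is inconsistent across laboratories, so validate each material. Compare native 16S in triplicate from pellets, pellets plus solids, and washed whole samples, with a dilution for inhibition. Put each material's top performer into your standard procedure.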